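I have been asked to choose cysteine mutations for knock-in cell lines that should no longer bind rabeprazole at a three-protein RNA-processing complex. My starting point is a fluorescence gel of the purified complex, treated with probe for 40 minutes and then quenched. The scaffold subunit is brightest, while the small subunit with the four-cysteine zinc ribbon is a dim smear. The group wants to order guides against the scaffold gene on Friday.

I should hold the order and relabel for just a few minutes with N-ethylmaleimide (NEM) already in the tube. Our choice of gene depends on where the probe first reacts, and this gel only shows where it ended up. Its disulfide had 40 minutes to exchange onto scaffold thiols before the quench. NEM would block those acceptors while mostly sparing the zinc ligands, which remain able to take up probe.

I will combine equal 10 µL volumes of complex, at 0.2 mg/mL, and fresh 40 mM NEM in pH 7.5 buffer lacking reductant and chelator. After 10 minutes at room temperature, I will add 10 µL of 3 µM dye-linked probe for 2.5 minutes and go straight to a non-reducing gel. The inactive thioether analogue will be my negative control.

This approach has little testing behind it, so I will also try 0, 1, 10 and 50 mM NEM and use the least that gives a crisp, selective band. If the signal settles on the ribbon subunit, I will test several ligand mutations separately before we edit cells, since one ligand may be dispensable.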